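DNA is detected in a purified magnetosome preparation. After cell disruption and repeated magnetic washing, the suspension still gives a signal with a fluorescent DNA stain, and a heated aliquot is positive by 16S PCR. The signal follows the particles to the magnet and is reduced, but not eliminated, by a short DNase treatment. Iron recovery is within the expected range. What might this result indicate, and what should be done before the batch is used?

Most likely, chromosomal DNA released during lysis has stuck to the magnetosomes, partly shielded from DNase within aggregates. Unbroken cells are the other candidate, since they also follow the magnet through repeated washes. Normal iron recovery excludes neither, because the assay also counts iron inside cells.

Hold the batch and examine an aliquot by fluorescence microscopy with a membrane-permeant DNA stain. Haze or strands on clumps suggest free DNA, whereas cell-shaped bodies call for further disruption, washing and a fresh iron measurement.

For free DNA, disperse gently and treat with 50 µg/mL DNase I for an hour at 37 °C in EDTA-free buffer with 5 mM magnesium and 1 mM calcium. Wash with 0.5 M NaCl, then storage buffer, changing tubes.

Recheck by 16S qPCR with a spiked control, because magnetite can inhibit amplification. Traces may be acceptable for physical measurements, but biological use warrants sterility testing and a defined DNA limit.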